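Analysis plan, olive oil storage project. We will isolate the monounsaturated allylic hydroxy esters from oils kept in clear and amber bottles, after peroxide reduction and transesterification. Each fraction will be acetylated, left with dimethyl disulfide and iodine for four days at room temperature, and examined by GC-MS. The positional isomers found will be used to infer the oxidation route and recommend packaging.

Under these conditions, allylic acetates mostly trade acetate for a methylthio group and stay unsaturated. Each gives two positional thioethers, with only about a quarter becoming tris(methylthio) products, so counting products as native isomers would misrepresent the oxidation route. We will search 12 mass units below each parent ester. Original oxygen positions will come from the alpha-cleavage ions of a separately hydrogenated portion. Unacetylated alcohols would give mainly the normal bis(methylthio) adduct, but any such confirmation samples must avoid acetonitrile/HCl hydrolysis, which destroys it and leaves mostly thioethers.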